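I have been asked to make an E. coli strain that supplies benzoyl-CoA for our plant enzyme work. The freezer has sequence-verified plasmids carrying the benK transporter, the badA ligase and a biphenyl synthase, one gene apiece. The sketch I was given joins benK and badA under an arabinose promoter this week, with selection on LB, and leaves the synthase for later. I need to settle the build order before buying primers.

That two-gene intermediate worries me. The promoter will leak without arabinose, and yeast extract can supply traces of benzoate derivatives. Cells could lock their small CoA pool into a thioester they cannot use, leaving me no correct clones. I will assemble all three genes on one plasmid at once, since the synthase releases CoA. Its slowness should be acceptable because it only has to match a trickle. The bigger plasmid may therefore be easier to get. CoA depletion is an inferred explanation, which I could probe by comparing recovery of the pair on LB and defined medium.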